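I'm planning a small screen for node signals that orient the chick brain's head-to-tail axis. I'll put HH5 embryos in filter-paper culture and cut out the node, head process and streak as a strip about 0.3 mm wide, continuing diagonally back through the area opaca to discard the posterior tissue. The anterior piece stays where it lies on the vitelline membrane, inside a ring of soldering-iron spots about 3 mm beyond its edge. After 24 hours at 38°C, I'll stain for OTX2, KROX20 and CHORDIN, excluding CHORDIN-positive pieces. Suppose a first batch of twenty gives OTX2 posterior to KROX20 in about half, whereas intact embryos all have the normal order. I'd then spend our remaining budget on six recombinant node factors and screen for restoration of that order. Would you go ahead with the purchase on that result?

The purchase makes sense if reversed staining means that cells have changed their axial identities for lack of a node signal, so I would ask what else could give that picture. Residual or regenerated organizer is largely covered by excluding CHORDIN-positive pieces, and would more readily explain normal order than reversal. General culture damage is a poor explanation if the intact embryos are cultured alongside. Ten or so reversals would also be too many to dismiss as occasional staining errors.

The intact embryos do not control for the mechanics of the cut, though. A blastoderm is under tension because its outer edge crawls across the vitelline membrane. Removing the midline strip and the posterior tissue leaves two flaps, joined at the front, with free inner and rear edges and a margin that can still pull. Those flaps contain the prospective hindbrain. If the slit gapes and they swing outward and forward, they could carry KROX20 territory ahead of the OTX2 territory near the hinge, with every cell keeping its original identity.

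Would your setup prevent that? Leaving the piece in place preserves its starting orientation, but not its orientation a day later. The soldering spots may eventually halt spreading, but they leave about 3 mm of free travel, which is large compared with the distance between prospective forebrain and hindbrain. Regional patterning is also already under way at HH5, so a true reversal would require considerable respecification, whereas displacement needs only the tissue's normal movements. Variable movement could readily give a half-and-half result. I cannot say that it will occur, but an endpoint stain cannot exclude it, and a factor that merely altered spreading could then score as a rescue.

I would not buy on that result, and I am confident of that. First repeat the operation with different dyes marking prospective forebrain and hindbrain, follow the marks by time-lapse, and stain the same pieces. If the marks exchange positions and keep their expected markers, the reversal is mechanical. The six factors become worth buying only if originally anterior cells express KROX20 and originally posterior cells express OTX2.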